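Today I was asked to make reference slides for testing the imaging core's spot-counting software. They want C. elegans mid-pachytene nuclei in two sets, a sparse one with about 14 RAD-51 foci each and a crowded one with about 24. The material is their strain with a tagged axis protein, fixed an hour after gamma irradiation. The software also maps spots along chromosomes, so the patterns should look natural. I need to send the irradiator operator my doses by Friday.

The usual move is to divide by two breaks per Gy, giving 7 and 12 Gy, but that overestimates induced foci about threefold. Both sets would come out sparse.

Wild-type nuclei pick up only around 0.7 foci per Gy, so I'll start from (target − 5) / 0.7. That gives about 13 and 27 Gy, both inside the useful range of 10 to 30. Not every lab sees the same response, and my strain is tagged, so I need my own curve.

I'll request 0, 10, 20, 30 and 45 Gy for adults 22 to 24 hours past L4, with at least six gonads each over two biological replicates. I'll count mid-pachytene by hand in deconvolved stacks at 0.2 micrometer spacing, drop apoptotic nuclei, and divide track lengths by mean focus diameter. Then I'll interpolate both doses and confirm them on new worms.

Overshooting would spoil the patterns, since 60 Gy erases the normal preference for the outer thirds of each axis. I'll check positions on traced axes, and my labels will say "foci", because the break number remains unknown.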